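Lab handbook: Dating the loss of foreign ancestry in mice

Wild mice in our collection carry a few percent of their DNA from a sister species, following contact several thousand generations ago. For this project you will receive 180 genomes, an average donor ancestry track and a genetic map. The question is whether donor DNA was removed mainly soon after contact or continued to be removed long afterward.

Old, rare tracts are often too short to detect, particularly where recombination is high. Averaged maps may therefore agree weakly below a megabase and well only beyond several.

1. Run several callers, saving posterior means and thresholded calls. Either choice can turn the fine-scale correlation with recombination negative.
2. Interpolate ancestry and recombination onto an even grid in genetic distance, because the question concerns timing. Cap extreme rates so that they cannot dominate.
3. Take each chromosome's maximal overlap Haar wavelet transform, which separates scales that windows blend.
4. Correlate coefficients between callers at every scale, weighting chromosomes by length and jackknifing over them. Evidence for the megabase guideline is narrow, so find the limit for these mice.
5. Correlate each track with recombination likewise. Suspect detection bias behind negative fine-scale values, even when callers concur, since they can share errors.
6. Interpret only reproducible scales. Positive fine-scale correlations suggest prolonged selection on many loci, but broad ones can reflect early or later selection. If only broad scales are reliable, report the timing as unresolved.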